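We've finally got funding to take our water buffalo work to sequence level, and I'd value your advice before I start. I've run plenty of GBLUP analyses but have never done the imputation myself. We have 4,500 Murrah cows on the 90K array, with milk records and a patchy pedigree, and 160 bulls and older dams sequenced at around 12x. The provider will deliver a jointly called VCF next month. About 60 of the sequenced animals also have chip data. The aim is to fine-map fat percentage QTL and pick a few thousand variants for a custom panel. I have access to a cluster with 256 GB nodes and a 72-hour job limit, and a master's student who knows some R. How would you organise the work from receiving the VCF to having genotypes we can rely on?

I'd use Beagle 5, which needs no pedigree, and validate before imputing all the cows. This month, get the chip positions and alleles onto the provider's assembly, filter to 95% call rate and check parentage.

When the VCF arrives, keep biallelic variants with under 10% missingness, reasonable depth and at least three minor allele copies. Compare chip and sequence in your 60 overlapping animals, expecting at least 98% agreement, to catch sample swaps and strand errors. Flag 1 Mb windows with unusually many sequence variants and few chip markers for their chromosome, since these can impute poorly despite good overall accuracy.

Next, run five folds, each removing 12 of those animals from the reference and imputing them from their real chip data. Try ne values of 100, 1,000 and 10,000. Your student can plot dosage correlations by MAF and window, aiming for about 0.9 at common variants. If overall accuracy falls short, sequence more animals from poorly represented families. Check whether the flagged windows really dip, and distrust peaks in any window below about 0.7.

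Then phase all 160 and impute one chromosome per job. Sixteen cores and 64 GB should finish well within your limit. Keep dosages with DR2 above 0.8 and MAF above 1%, but revisit excluded variants under peaks, since the causal one may impute poorly.

Allow about three months. For the panel, take several candidates per peak because LD will rarely let you single one out, and reserve money to genotype them directly in a few hundred cows before fixing the design.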